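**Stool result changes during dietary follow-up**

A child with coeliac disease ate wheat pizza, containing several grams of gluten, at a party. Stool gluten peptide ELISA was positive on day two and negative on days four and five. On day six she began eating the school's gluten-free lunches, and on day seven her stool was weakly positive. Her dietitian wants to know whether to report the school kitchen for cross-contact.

**Possible causes:** The lunch looks responsible because the stools had turned negative. However, peptides from a gram-scale meal can emerge again after days of negatives, a week or more later, at concentrations typical of fresh trace exposure.

**Action:** Count from both meals. The provisional window is 0.5 to at least 8 days for gram amounts and 0.5–3 days for about 50 mg. This sample fits both, so report "indeterminate, possible carryover". Explain that it is compatible with the lunch, but the pizza cannot be ruled out. It does still indicate recent gluten exposure.

**Follow-up:** Reassess the lunches once well over a week has passed since the party and stools are negative. Two weeks is cautious, though unproven. Test every stool, homogenised, in at least two aliquots. Urine tests may reveal fresh intake but can miss traces. The kitchen's practices can be reviewed meanwhile.

**Limits:** These windows rest on little evidence, from healthy adults, and may differ in children or coeliac disease. Check whether positives keep following school days long after the party.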